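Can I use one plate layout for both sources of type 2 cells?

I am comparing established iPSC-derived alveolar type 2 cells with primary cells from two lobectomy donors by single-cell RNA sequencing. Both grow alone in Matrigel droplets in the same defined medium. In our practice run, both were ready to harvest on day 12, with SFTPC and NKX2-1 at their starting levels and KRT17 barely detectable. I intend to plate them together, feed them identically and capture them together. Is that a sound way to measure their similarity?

Yes, go ahead with the shared layout.

Identical treatment causes trouble when the primary cells depend on fibroblasts, as they do in CK+DCI, and the iPSC-derived cells are given the same feeders for consistency. MRC5 fibroblasts can reduce their SFTPC and send some into a KRT17-positive transitional state within a week. In that setting, you would keep the derived cells feeder-free and plate them about two weeks after the slower primary cells.

Your two populations both grow alone, so there are no fibroblasts to cause that shift. Your practice run also shows that they hold their identity and are ready together. Separate conditions or start dates would only add a difference that you would later have to explain.

Plate both on the same day, use the same medium and Matrigel lots, and capture on day 12. Sort for viability without selecting on SFTPC, then compare samples by Pearson correlation across about 3,000 variable genes. Include uncultured type 2 cells from the same donors, since culture itself reduces maturation and immune gene expression in primary cells.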